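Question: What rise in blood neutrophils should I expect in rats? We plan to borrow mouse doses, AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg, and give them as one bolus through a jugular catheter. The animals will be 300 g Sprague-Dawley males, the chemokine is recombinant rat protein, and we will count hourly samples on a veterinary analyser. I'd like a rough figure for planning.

Best answer: Most people would ask whether the chemokine suits the species, but you are using the rat protein, so that is covered. I would look harder at the delivery of two active substances in the same instant. A dose found acceptable alone tells you what an animal can handle with nothing else acting on it. When two responses begin together, the outcome can be much worse than either would suggest.

Your single bolus creates that overlap, and you might lose the rats before drawing the first hourly sample. In mice, including wild types, simultaneous AMD3100 and intravenous CXCL1 at your doses can kill rapidly. Nobody knows why, the evidence is thin, and other labs' results are mixed. For rats it is only a suspicion, but one that is cheap to act on.

Use separate syringes. Give AMD3100, flush the catheter, and wait 20 minutes before giving CXCL1, a schedule that mice have tolerated. Their neutrophils rise about 10- to 14-fold on it, against roughly eightfold with either agent, so take a roughly additive response as your provisional guess.

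To find the real figure, first confirm that a few rats tolerate each agent alone, and then try the staggered pair in a few more. Agree humane endpoints beforehand, watch continuously after the second injection, and stop if there is distress. Sample before dosing and at one, two and three hours, and scale up only if the rats stay well and their counts exceed both single-agent responses.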